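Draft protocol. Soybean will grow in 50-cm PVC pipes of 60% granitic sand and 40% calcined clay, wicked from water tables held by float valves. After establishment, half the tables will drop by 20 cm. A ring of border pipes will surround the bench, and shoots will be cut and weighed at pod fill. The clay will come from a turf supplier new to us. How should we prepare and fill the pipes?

Comments. Most readers will worry that the water tables will sink as the plants drink, but the float valves take care of that.

I would look instead at what the roots will touch. With only shoots to collect, it is natural to pick the simplest container and any filling that carries water. Yet materials chosen for practical reasons can also affect growth, and because every treatment shares them, comparing treatments won't expose the harm.

Here those materials are the pipe wall and the clay. In this system, soybean in bare PVC grows stunted and shallow-rooted, for reasons nobody has established. You would be measuring drought against controls that were already impaired. Separately, a calcined clay can wick well and still leave plants spotted with dead tissue, or kill them early.

The pipes therefore need polyethylene sleeves even though you will never pull out a root, and the clay needs a growth test. Please add these steps.

1. Before the experiment, grow soybean to maturity in lined pipes of your mix. Reject the clay if leaves become necrotic or plants die early.
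2. Insert polyethylene tubing in every rooting pipe, including the borders, since undersized borders cast less shade.
3. Leave each sleeve open at the bottom, so that the mix touches the mesh over the wicking bed.
4. Fill with the approved mix, tapping to settle it.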